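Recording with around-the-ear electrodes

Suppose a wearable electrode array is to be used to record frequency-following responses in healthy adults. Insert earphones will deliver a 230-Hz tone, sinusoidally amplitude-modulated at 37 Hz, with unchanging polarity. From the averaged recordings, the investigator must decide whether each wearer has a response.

Scoring only the carrier can miss a listener who passes only at the upper sideband. The limited evidence comes from a 220-Hz tone, so check for this pattern with your own tone and array.

List the carrier and both sidebands, here 230, 193 and 267 Hz, and remove any mains harmonics. Apply the complete rule to separate, matched silence, tightening it if false positives exceed the intended rate. Reject peaks that remain with the sound tube clamped. Count a wearer as responding when any retained frequency passes, and state which.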